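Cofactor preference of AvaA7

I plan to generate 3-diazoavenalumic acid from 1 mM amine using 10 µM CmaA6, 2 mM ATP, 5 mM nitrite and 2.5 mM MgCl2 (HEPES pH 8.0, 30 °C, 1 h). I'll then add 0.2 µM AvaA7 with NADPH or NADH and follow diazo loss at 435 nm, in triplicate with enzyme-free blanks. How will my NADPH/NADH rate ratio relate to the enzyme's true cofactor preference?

NADPH and NADH absorb negligibly at 435 nm, so the signal follows the diazo substrate with either cofactor. Both reactions also start from the same CmaA6 mixture, giving them the same substrate supply and carried-over reagents.

Aromatic diazo compounds are reactive, so could their loss simply be a weak side reaction with added reductant? Direct reduction and spontaneous decay will both appear in the blanks, provided each contains the matching cofactor and everything else except AvaA7. The two cofactors also have essentially the same reduction potential, so uncatalysed chemistry gives little reason for a strong preference. Moreover, 0.2 µM enzyme faces up to 1 mM substrate. Removing even a tenth of that above the blank would take roughly 500 turnovers per enzyme molecule, which, over minutes, is substantial catalysis. Background chemistry therefore will not account for a clear enzyme-dependent difference.

Use equal cofactor concentrations, take the initial linear slopes and subtract each matching blank before dividing. As with any rate comparison, the number applies to the concentration used: it approaches the ratio of kcat/Km values well below saturation and the ratio of kcat values at saturation. If one rate is indistinguishable from its blank, report a bound.

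Your blank-corrected ratio will be a valid measure of AvaA7's cofactor preference under those conditions, with a value clearly above one meaning that it prefers NADPH and a value clearly below one meaning NADH.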